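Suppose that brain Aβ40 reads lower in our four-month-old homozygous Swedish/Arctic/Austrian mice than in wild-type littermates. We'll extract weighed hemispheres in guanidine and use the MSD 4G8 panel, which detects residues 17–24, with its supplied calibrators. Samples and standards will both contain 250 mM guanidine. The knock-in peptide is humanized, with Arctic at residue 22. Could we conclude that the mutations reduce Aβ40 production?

Signal suppression by guanidine is the obvious suspect, but you have matched it throughout.

What remains unmatched is the molecule itself, which differs between groups at the place where it is detected. Each reading combines abundance with efficiency of recognition, so a drop could come from either. If 4G8 binds Arctic peptide less well, only your knock-ins will read low, and you could mistake that for altered cleavage.

This doesn't make 6E10 the better choice. Despite the overlap, 4G8 is the more sensitive kit in such brains according to a single laboratory, with no established explanation. It also recognizes the mouse Aβ in your controls. But a sensitive kit can still underestimate.

Keep 4G8, and read each genotype against its own synthetic peptides, humanized Arctic or mouse, in the same guanidine. Report Aβ42/Aβ40 too, since a detection factor shared by both peptides cancels. Claim less Aβ40 only if the gap survives that calibration, and then test whether production explains it.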